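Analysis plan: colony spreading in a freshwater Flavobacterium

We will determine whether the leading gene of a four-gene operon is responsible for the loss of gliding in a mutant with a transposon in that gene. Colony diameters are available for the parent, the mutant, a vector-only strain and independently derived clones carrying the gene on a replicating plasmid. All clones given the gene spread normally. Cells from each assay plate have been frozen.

Restored spreading can arise from the supplied gene or from downstream genes reactivated, apparently, by plasmid recombination with the chromosome. Reactivation can affect every clone, and the vector control cannot reveal it. Because its frequency is unknown, we will quantify downstream transcripts in all frozen samples by RT-qPCR. We will also test rescued clones for integration by junction PCR, and for repair with primers outside the cloned region. We will call the gene sufficient for rescue only if downstream genes remain silent. Otherwise, our conclusion will be limited to the operon.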